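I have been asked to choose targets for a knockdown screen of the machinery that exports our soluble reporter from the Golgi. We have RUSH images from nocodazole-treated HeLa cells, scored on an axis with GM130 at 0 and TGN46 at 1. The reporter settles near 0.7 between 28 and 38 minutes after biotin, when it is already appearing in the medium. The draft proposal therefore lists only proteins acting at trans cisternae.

A fluorescence centre of mass is Σfᵢxᵢ, each pool's share multiplied by its position. I would get 0.7 with 30% of the reporter newly arrived at the cis face and 70% in the trans-Golgi network (TGN). Our list could be omitting the real exit compartment, so I need the route first.

My priority is a chase of at least 60 minutes, ending when the ER is empty but the Golgi is still measurable. Does the reporter then overtake galactosyltransferase and reach TGN46?

Next I need immunogold electron microscopy at the plateau. I will score gold per compartment in more than 15 GM130-oriented stacks, looking for separate cis and TGN peaks.

I will also insert a furin site and blot lysate and medium. Mostly intact cellular protein with only cleaved secreted protein would support passage, although furin also acts after the Golgi.

If all three agree, TGN machinery joins the screen. The evidence for this explanation is mainly from HeLa cells and other labs' results are mixed, so I must check our line before ordering anything.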